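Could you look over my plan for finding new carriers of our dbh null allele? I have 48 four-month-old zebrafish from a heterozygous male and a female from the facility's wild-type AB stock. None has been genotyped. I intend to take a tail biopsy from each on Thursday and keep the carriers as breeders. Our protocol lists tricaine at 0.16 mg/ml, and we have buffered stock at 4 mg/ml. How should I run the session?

Your usual dose is appropriate. The concern with this line arises when a tank may contain adult dbh homozygotes, which often die after 0.16 mg/ml tricaine but survive 0.08 mg/ml. Such a tank gets the half dose from the first fish. Your fish, however, have a wild-type mother, so each inherited a working copy of dbh. They are all wild type or heterozygous, and no problem has been reported for heterozygotes.

1. Label an individual holding tank and a matching sample tube for each fish, and fill the tanks with fresh system water.
2. Mix 8 ml of your stock with 192 ml of system water at housing temperature. This makes 200 ml at 0.16 mg/ml.
3. Immerse one fish. Wait until it loses equilibrium and does not react to a gentle tail pinch, and confirm that its gill covers are moving regularly.
4. Cut a small piece from the tip of the caudal fin with a clean blade.
5. Put the fish straight into its holding tank and the tissue into its tube. If breathing falters, flush the gills with system water.
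6. Watch until it swims normally, and clean your tools before the next fish so that DNA does not carry over.
7. Look at all the fish again that afternoon and on Friday morning.
8. Run your genotyping assay with known heterozygous, wild-type and no-template controls.

Each fish has a one in two chance of being a carrier, so expect about 24. An apparent homozygote would call for repeating the assay and checking the parentage.

These carriers are the right fish for maintaining the line, because homozygotes sometimes die during or soon after mating. When you eventually cross two carriers, mark their offspring's tank for 0.08 mg/ml at adult genotyping. For Thursday, go ahead at 0.16 mg/ml.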